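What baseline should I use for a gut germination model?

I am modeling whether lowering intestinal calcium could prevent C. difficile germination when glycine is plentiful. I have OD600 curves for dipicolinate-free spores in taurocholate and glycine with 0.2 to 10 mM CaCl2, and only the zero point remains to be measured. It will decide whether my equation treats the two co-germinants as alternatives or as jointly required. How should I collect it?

Simply omit CaCl2 from ordinary buffer. Germination apparently needs low-micromolar calcium, perhaps as a cofactor, far below signaling levels. A chelated baseline would push you toward "jointly required" and exaggerate the predicted benefit of lowering calcium. If untreated wells germinate, make the calcium signal optional.

Test depletion separately with 0–50 µM EGTA, finely spaced across 2–10 µM. Cross the lowest strongly inhibitory dose, present or absent, with equimolar CaCl2, present or absent. Rescue without stimulation by calcium alone justifies a separate, provisional trace term. Buffer results still need checking under gut conditions.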